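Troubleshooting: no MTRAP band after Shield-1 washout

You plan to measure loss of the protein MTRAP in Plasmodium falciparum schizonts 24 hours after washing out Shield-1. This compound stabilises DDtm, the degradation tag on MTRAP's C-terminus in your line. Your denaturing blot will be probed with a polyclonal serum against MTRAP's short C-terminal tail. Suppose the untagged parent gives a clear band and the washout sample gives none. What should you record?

Recording "complete knockdown" would claim a loss you have not measured. On denaturing P. falciparum blots, the tail serum misses MTRAP-DDtm even when the fusion is present.

Repeat the blot with an antibody against MTRAP's thrombospondin repeats or middle region, both of which reveal the fusion. Include stage-matched tagged parasites kept in 2 μM Shield-1, and locate their fusion band, which is heavier than native MTRAP and absent from the parent. Record depletion only if that band weakens after washout, once you have corrected for loading.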